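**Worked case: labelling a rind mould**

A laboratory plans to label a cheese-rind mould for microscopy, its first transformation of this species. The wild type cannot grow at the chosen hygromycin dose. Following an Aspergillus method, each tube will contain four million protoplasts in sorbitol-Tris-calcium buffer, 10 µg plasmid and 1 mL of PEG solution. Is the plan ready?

Natural drug resistance is the usual concern, but the wild type's sensitivity disposes of it.

Less conspicuous is a bulk ingredient adopted by custom and never varied. At high concentration, weak interactions can become strong enough to hinder a process while everything looks healthy. Ammonium acetate, the standard buffer for weighing intact proteins by mass spectrometry, gives clean spectra even as it slows the enzymatic assembly of iron-sulfur clusters.

Sorbitol could likewise give handsome protoplasts and hardly any transformants, and the mould would be written off as intractable. This is only a suspicion here, but in Ilyonectria the sugar is decisive. For unknown reasons, sorbitol nearly fails while 200 g/L mannitol with 40% PEG4000 succeeds.

The plan therefore needs a pilot. Compare mannitol, sorbitol and sucrose, each in both buffer and PEG solution, at 20%, 40% and 60% PEG in triplicate. Crossing them matters, because the wrong PEG level can hide the right sugar. Keep DNA, protoplasts and plates constant, and adopt the pair giving most transformants.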